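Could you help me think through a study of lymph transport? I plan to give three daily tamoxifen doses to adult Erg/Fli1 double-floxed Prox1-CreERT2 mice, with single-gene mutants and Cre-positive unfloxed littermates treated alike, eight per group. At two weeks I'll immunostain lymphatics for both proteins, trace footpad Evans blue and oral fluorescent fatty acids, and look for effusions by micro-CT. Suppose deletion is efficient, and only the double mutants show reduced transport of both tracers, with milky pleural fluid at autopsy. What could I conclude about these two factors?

Each tracer passes through several steps before it becomes a transport measurement. Footpad Evans blue binds albumin, enters initial lymphatics and travels through collecting vessels to the nodes. Along the way it can remain in the foot, be diluted by oedema, reflux past valves or leak out. A low downstream signal therefore shows failed delivery without identifying which step failed.

The fatty acid must be absorbed, esterified, packaged into chylomicrons and carried through lacteals and the thoracic duct to blood. Some can stay in enterocytes, and shorter chains can bypass lymph through the portal vein, so a long-chain probe such as BODIPY-C16 is appropriate. Poor absorption could lower this signal, but would explain neither the footpad result nor the effusion. Milky pleural fluid instead suggests that dietary fat reached the lymph and then escaped, which high fluid triglyceride or chylomicrons would confirm.

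Deletion outside lymphatics also deserves consideration, because Prox1 is expressed in some heart valve endothelium. Valve failure could raise venous pressure and impede lymph's final return to blood. However, it would have to cause severe congestion within two weeks in already formed adult valves, and cardiac effusions are usually clear. Direct lymphatic failure is much likelier, particularly if autopsy shows no enlarged heart or congested liver. A contribution from the lymphovenous valves remains possible, but would itself be a defect of lymph return.

The supported conclusion is that ERG and FLI1 act redundantly, or compensate for each other, to maintain adult lymphatic function. Either suffices for these assays over two weeks, whereas losing both impairs peripheral and intestinal lymph transport and causes apparent chylothorax. The Cre-positive controls account for tamoxifen and recombinase toxicity. The result would not establish shared target genes, exclude subtler single-mutant defects, or distinguish leakage from faulty uptake, valves or pumping.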